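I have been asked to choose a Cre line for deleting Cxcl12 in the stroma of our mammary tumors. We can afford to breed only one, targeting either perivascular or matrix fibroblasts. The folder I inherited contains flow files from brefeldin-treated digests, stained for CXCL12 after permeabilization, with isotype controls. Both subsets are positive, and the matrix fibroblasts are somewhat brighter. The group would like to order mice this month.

Hold the order until we have surface-only staining and Cxcl12 qPCR for both subsets. The brighter cells might simply collect more chemokine on their membranes, and deleting their gene could leave the supply intact. Brefeldin A and isotypes cannot exclude that.

I will stain matched aliquots, one intact and cold before fixation and permeabilization, and one afterward. Subtracting surface from total, using background-corrected medians, will roughly estimate internal protein. Since that calculation is unvalidated and protein can be endocytosed, I will choose a driver only where sorted-cell transcript agrees.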